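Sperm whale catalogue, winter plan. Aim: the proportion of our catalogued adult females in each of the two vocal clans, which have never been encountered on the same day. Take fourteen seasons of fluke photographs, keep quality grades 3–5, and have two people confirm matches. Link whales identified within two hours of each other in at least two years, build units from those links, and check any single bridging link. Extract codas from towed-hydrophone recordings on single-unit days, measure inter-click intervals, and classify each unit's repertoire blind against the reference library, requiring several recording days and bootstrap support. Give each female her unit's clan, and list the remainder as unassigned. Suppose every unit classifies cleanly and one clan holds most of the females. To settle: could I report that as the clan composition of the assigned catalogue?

Each female inherits her clan from her unit, so clean acoustic classifications could still mislead if whales were placed in the wrong units or recordings were credited to the wrong animals.

The two-hour rule could join separate units that sometimes travel together. Requiring association in two years and checking single bridging links limits this. More importantly, the clans have never been encountered on the same day, so a mistaken merger would almost certainly join units of the same clan. That would alter the number of units without changing any female's label. A false photographic match could cross clans, but the quality threshold, second reader and bridge check make it unlikely to affect the result.

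A towed hydrophone can also record whales that were never photographed, so an apparent single-unit day may include other callers. Again, those callers would most probably belong to the same clan. Several recording days guard against an unusual encounter or behavioral context, and blind classification prevents expectations from supplying the answer. Females might change clans over fourteen seasons, but stable social membership and learned repertoires make frequent transfers improbable.

The strongest concern is unequal opportunity for assignment. A clan that visits rarely, or usually travels in groups of several units, would less often meet the resighting and recording requirements. Its females would accumulate in the unassigned list, and bootstrap support would reveal nothing about that. This could seriously bias an estimate for the regional population, or even for the whole catalogue. The proposed statement, however, concerns only assigned females, with the remainder listed openly. Within that set the proportion is a direct count, and it makes no claim that those animals were all present at once.

The risk of a materially wrong composition therefore appears low, and the work should go ahead as planned. The result can be reported with good confidence as the clan composition of the assigned catalogue, alongside the unassigned females already provided for.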